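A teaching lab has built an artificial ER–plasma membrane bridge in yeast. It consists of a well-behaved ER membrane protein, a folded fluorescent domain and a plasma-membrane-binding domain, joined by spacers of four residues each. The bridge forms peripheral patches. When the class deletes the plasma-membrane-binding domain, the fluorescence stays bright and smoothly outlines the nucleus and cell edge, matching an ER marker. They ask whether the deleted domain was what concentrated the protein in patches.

An image records both where a protein is targeted and how much survives intact. Deleting an anchor therefore reports targeting only if the remainder stays healthy. A long disordered linker left dangling can break that condition, as with Ist2, which then appears to aggregate. This bridge has only four-residue spacers between folded parts, so nothing long is freed. The usual inference follows: the deleted domain concentrated the protein in patches. Findings on free linkers are limited and vary between labs, so confirm the smooth pattern in several transformants beside the intact bridge.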